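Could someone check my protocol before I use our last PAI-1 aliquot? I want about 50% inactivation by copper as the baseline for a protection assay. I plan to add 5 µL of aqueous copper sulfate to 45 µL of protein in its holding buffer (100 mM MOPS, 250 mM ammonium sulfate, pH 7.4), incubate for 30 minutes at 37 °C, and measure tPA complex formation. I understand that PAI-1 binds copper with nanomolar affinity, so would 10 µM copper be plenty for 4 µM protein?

**Best answer:** Your volumes leave 225 mM ammonium sulfate in the reaction, which is almost the full holding concentration. That salt preserves PAI-1 but also makes it resist copper. At 250 mM, halving activity in half an hour takes over 1000 µM copper, whereas at 100 mM it takes about 150 µM. Intermediate levels are not well characterised, so do not count on a 10% dilution to help.

The nanomolar affinity is no guide to dose either. It describes a separate, apparently protective site that binds copper even in cold, high-salt buffer.

Keep your aliquot cold as it is. Just before the experiment, exchange it into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and aim for 4 µM protein in the final mixture. Test zero and 5–1000 µM copper, with the pH corrected beforehand. Divide each background-subtracted complex signal by the incubated zero-copper signal, and read off 0.5 against log concentration. Save some protein for a high-salt series to check that the exchange really increased sensitivity.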